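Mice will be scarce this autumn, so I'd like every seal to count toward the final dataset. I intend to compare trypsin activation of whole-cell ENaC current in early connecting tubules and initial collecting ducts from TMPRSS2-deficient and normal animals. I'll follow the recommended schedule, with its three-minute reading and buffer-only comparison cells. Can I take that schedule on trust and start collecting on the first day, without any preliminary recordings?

I shouldn't skip the pilot, because it is part of the procedure. With 20 µg/ml trypsin, a clear response usually peaks at 3–5 minutes and then declines, but a recording that stops at three minutes can't show where my peak falls. I also need to see the drift. Initial collecting duct current rises unprompted, and the wild-type increase there, only about 40%, can be hard to separate from that. In wild-type early connecting tubule, I expect no response.

So I need a few treated and mock cells from all four groups, each followed for 10–15 minutes while I cycle 4 µM amiloride. I'll overlay their amiloride-sensitive currents, ΔI, looking for activation that clearly outruns drift.

If the peaks fall within 3–5 minutes, I'll keep R = ΔI(+3)/ΔI(−1) and subtract the matching mock mean from each treated cell. If they fall elsewhere, I'll move the reading for every group. Sustained plateaus with flat mocks throughout would allow a plain plateau-to-baseline ratio. I'm assigning the first animals to the pilot.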